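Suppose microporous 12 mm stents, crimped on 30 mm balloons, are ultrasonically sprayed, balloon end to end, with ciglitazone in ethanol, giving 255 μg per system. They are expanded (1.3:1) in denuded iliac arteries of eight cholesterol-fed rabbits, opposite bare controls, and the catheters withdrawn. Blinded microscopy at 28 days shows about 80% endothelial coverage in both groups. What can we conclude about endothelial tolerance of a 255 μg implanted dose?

The 255 μg was measured per system, meaning stent plus balloon, but only the stent stays in the rabbit. That distinction would matter little if nearly all the spray landed on the stent, so we need to look at the geometry.

The stent occupies 12 mm of a 30 mm balloon that was sprayed from end to end. With reasonably even spraying, about 40% of the drug, roughly 100 μg, lands in the stented segment. The other 60%, roughly 150 μg, lands on exposed balloon. Even within the stented segment, some spray passes between the struts, so the stent itself probably carries less than 100 μg. The micropores help retain what reaches them, but they can't collect drug that dried several millimetres away.

Some of the balloon's drug may rub onto the artery during inflation. However, much of that contact is outside the stented segment, and the remainder washes into the blood or leaves with the catheter. It can't be counted as implanted drug. The shortfall is therefore likely to be more than twofold, and it pushes towards false reassurance, since a lower dose is less likely to delay endothelial regrowth. Blinding and paired controls make the coverage comparison fair, but they don't correct the dose.

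To establish the real load, expand some coated systems on the bench, then extract and assay the stents and balloons separately. Assaying withdrawn balloons would also show how much came back out. Testing the intended dose requires stents verified to carry 255 μg themselves, for example by coating them before mounting.

We can conclude that these stents, probably carrying roughly 100 μg or less, caused no detectable reduction in endothelial coverage at 28 days in eight rabbits. Tolerance of a 255 μg implanted dose has not been tested.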